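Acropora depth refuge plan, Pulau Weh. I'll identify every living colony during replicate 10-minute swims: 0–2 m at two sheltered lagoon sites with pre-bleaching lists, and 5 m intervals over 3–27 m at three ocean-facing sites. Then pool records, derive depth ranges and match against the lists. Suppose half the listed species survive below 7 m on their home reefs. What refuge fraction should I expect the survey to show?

A listed species counts as having a refuge only if it is recorded below 7 m. The lists come from sheltered lagoons, where sampling stops at 2 m, so every qualifying record must come from an ocean-facing site. Deep survivors on the home reefs are never observed. Acropora assemblages differ strongly with wave exposure, so pooling turns a difference between habitats into an apparent depth limit. Some species could be falsely credited because they live deep only offshore, but there is no reason for these to balance the missed lagoon specialists.

Search time adds a further loss. A ten-minute swim allows roughly 20 to 50 careful identifications, and fewer where Acropora is sparse. With a few hundred deep colonies in total, common species will be found, but one making up 0.3% of colonies would be missed about 40% of the time in 300 records. The historical list remains the denominator, so each miss lowers the fraction.

As a rough illustration, if 60% of the true deep survivors also live deep at the ocean sites, and 80% of those are detected, the true half becomes 24%, before any offshore-only additions.

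The survey will therefore most likely show well under half, perhaps 20 to 35%, although the exact value depends on unmeasured habitat overlap. Estimating the home-reef refuge requires swims below 7 m at or immediately beside the two lagoon sites, continued until species accumulation levels off, with depth ranges derived separately for each site.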